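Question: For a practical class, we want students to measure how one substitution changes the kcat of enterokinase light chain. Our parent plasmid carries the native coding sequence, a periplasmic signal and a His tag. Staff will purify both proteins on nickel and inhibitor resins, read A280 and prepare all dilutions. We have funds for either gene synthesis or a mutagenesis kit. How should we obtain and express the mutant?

Best answer: People will warn you about students' dilution errors, but your staff are doing that job. Think instead about equating a bulk reading with one of the things behind it. That overestimates the thing, and the excess needn't be equal between samples. In drug metabolism assays, disappearance of a compound includes non-metabolic loss, which varies between preparations for reasons nobody has established. The resemblance is only in the bookkeeping, but it tells you to ask what else is being counted.

Your A280 counts every enterokinase molecule, however poorly it cuts. If the mutant's production route leaves more poor ones, its kcat will read low, and the class will write structural explanations for a difference you created in the flask. This protein's apparent kcat can change severalfold with codon usage and expression temperature alone. Misfolding is the likely reason, and the inhibitor column doesn't erase the difference.

Use the kit on the parent plasmid, or order exactly the same gene with one codon changed, declining the supplier's optimisation. Try the parent at 30 and 37 °C, pick the temperature giving more activity per milligram of purified protein, and produce both proteins there with identical host, induction and purification. Before term starts, confirm that their difference exceeds the variation between independent preparations.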